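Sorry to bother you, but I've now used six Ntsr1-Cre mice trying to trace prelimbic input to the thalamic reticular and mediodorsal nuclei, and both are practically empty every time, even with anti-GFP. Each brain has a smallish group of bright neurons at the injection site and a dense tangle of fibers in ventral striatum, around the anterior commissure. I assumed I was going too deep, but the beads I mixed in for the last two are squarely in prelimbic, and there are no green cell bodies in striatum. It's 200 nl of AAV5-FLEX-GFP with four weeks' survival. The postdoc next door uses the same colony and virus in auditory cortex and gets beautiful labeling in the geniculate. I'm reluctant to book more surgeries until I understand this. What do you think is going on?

I think the problem is the Cre line, and your injections are fine. Ntsr1-Cre, assuming it is the usual GN220, labels layer 6 corticothalamic cells well in sensory cortex, but in medial prefrontal cortex it can instead label a small group of layer 5a cells that densely innervate the nucleus accumbens. That would explain both your empty thalamus and the fibers around the anterior commissure, which lie in the accumbens core.

This does not hold everywhere, as some Ntsr1-Cre mice give mainly layer 6 labeling here, with dense mediodorsal axons. Whether founder line (GN220 versus GN209) explains the difference is unknown, so confirm which you have and check the cells directly.

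Your beads and the absence of striatal cell bodies argue against a miss, while the postdoc's results show that the virus and colony work. More virus or longer survival is unlikely to help, so you are right to pause.

Two checks should settle it:

- Stain spare sections for Foxp2, which marks layer 6 corticothalamic neurons, ideally alongside one of the postdoc's sections. I would expect your green cells to be mostly negative and the auditory ones positive. Add calbindin and Ctip2, since layer 5a lies between their bands. Count the green cells too, because very sparse labeling alone can leave the thalamus empty.
- If that is ambiguous, put about 50 nl of red retrobeads or CTB into mediodorsal thalamus in two mice, along with your usual cortical injection. Many tracer-labeled prelimbic cells without GFP would confirm that the line misses them. Include a Cre-negative littermate to test whether the green cells reflect viral leak.

For the tracing itself, you have three good options:

- I would use Syt6-Cre (KI148) or Foxp2-Cre if you need layer 6 specifically, though Foxp2-Cre also labels some layer 5 cells. Pilot two mice with your current virus and settings.
- If any prelimbic input will do, inject 50 to 100 nl of AAV-CaMKII-GFP into wild types. This is quickest and should label both nuclei, though it can include layer 5.
- Retrograde Cre from mediodorsal thalamus selects cells by target, but AAVretro tends to favor layer 5 over layer 6, so it could underrepresent the reticular input.

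Keep those six brains and show the images to your supervisor, because a pattern this consistent matters to anyone planning prefrontal work with that colony.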